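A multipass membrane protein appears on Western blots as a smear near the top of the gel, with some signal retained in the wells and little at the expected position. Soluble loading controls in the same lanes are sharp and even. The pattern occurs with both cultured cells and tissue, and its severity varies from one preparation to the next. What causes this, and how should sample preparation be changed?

The likeliest cause is aggregation when the samples are boiled. Transmembrane helices stick together on heating, even in SDS, while soluble proteins denature normally. Small differences in heating and protein concentration explain the variability.

I would change the preparation as follows:

1. Lyse on ice with protease inhibitors in RIPA or buffer containing 1% DDM, allowing 30 minutes for extraction. Keep protein around 1 to 2 mg/mL so that detergent stays in excess.
2. Clear at 16,000 g for 15 minutes at 4 °C. Treat viscous lysates with nuclease first.
3. Add sample buffer to a final 2% SDS and 50 to 100 mM fresh DTT.
4. Incubate at 37 °C for 20 to 30 minutes instead of boiling, then load 10 to 20 µg.
5. Store single-use aliquots at −80 °C.

To confirm, split one fresh lysate and compare room temperature, 37, 70 and 95 °C, leaving the stacking gel attached for transfer. Signal should move into the monomer band at lower temperatures. Previously boiled samples rarely recover.

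If unheated samples still smear, add 4 to 8 M urea without heating, and include 10 to 20 mM N-ethylmaleimide during lysis to prevent disulfide crosslinking. A remaining broad band nearer the expected size suggests glycosylation, which PNGase F should sharpen. The monomer itself often runs below its predicted mass.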